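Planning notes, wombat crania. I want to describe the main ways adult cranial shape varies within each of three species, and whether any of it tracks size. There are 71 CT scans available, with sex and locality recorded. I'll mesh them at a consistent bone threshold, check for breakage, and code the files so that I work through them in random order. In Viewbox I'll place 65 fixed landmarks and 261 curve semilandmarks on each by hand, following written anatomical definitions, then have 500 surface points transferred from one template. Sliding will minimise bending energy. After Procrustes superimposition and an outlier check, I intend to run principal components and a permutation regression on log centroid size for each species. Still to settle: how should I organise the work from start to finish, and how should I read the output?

I'd first think about whether the measurement process could create the variation being described. Transferring 500 points from one template can misplace some on the inner face of thin bone or across a suture. That would matter if the errors approached the differences between individuals, but 326 hand-placed points constrain the transfer well. Inspecting each projection and redigitising about ten crania should be sufficient to confirm this.

Next I'd consider having roughly 24 animals per species against nearly 2,500 coordinates. This leaves about 23 nonzero components, and those with similar eigenvalues can swap or mix. It limits how much I'd read into individual axes, but the permutation regression remains valid because whole animals are shuffled. Sex or locality could mimic allometry if strongly associated with both size and shape. Wombat dimorphism is slight, so I'd look harder at locality, which is already recorded.

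I'd go ahead with the plan. I'd confirm adulthood and voxel scaling, mesh and check the scans, and pilot the definitions and template on a few crania from each species. Then I'd digitise in coded order with the repeats interspersed, transfer and slide the points, and superimpose each species separately. I'd check outliers against their meshes, correcting mistakes while keeping sound but unusual animals. I'd also decide beforehand whether to retain asymmetry or analyse only the symmetric component.

For each PCA, I'd report the variance explained, view shapes at the observed extremes, and colour scores by sex and locality, interpreting only axes that survive resampling. I'd read the displacements as relative changes across the whole cranium. Then I'd regress all coordinates on log centroid size and report R², the permutation P and the predicted small and large shapes. Chance alone gives an R² of roughly 4% here. A significant result indicates static adult allometry, while a nonsignificant one leaves weak allometry possible.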